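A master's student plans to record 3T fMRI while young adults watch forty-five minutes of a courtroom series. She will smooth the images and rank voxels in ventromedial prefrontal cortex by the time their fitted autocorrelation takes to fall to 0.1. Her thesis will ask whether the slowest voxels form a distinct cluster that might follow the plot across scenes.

**1. Can she assume that poor signal would only make a cluster look faster?**

No. Added white noise shortens decay, but in recordings like hers, voxels with lower temporal signal-to-noise ratio (tSNR) tend to have longer decay times. A slow cluster's estimate could be inflated.

**2. What should she examine before ranking the voxels?**

Because the evidence differs from lab to lab, she should measure the relation herself. She divides each voxel's mean before denoising by its temporal standard deviation, then plots decay against this tSNR for every participant. A flat plot supports keeping her map, and an upward slope warns of possibly shortened estimates at low tSNR. A downward slope reveals the association without deciding between artifact and slow cortex.

**3. What should she do if the slope is consistently downward?**

She should regress decay on tSNR across the region and rank the residuals too. The new ranking is not necessarily truer, since regression can remove real differences. Her thesis should display both maps, describe clusters found in only one as unresolved, and concentrate on those found in both.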